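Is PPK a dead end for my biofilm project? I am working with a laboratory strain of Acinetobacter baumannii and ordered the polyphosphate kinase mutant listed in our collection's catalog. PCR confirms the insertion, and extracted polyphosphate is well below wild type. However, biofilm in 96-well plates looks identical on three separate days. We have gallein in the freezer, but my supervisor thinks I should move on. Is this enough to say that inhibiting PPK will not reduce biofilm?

Not yet. You have shown that one gene contributes to bulk polyphosphate, but this species carries two PPK1s and a PPK2. Disrupting the familiar PPK1B lowers polyphosphate and leaves biofilm intact. Disrupting PPK1A barely changes the pool, yet reduces biofilm. An inhibitor reaching both could work even though your knockout did nothing. The first two steps below matter most.

1. Search your strain's genome with PPK1 and PPK2 protein sequences, since catalog names can hide paralogs. Establish which gene carries your insertion.

2. Obtain a mutant of each, and measure polyphosphate and biofilm separately. Do not discard one because its polyphosphate is normal or its enzyme is weak in vitro. If none has a biofilm defect, test a combined mutant for redundancy.

3. Use translucent cells for biofilm, and opaque cells if you add motility. Match passage histories, and compare fresh with passaged cultures.

4. Treat the parent and all mutants with vehicle or gallein, after verifying inhibition of each purified isoform. Run dose-response and growth curves around 100 micromolar to find a dose that leaves growth unaffected.

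5. Fit a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, followed by Tukey comparisons. The relevant mutant should look like the treated parent and lose nothing more with gallein. Make sure your assay could detect a further drop. A mutant that still responds retains another target, possibly the other PPK1.

6. Confirm with complementation or an independent allele. Report each isoform and endpoint separately, because a copy dispensable for biofilm can matter for something else.

The evidence for this split is narrow, its mechanism is unknown, and other labs' results are mixed. In other species, phenotypes usually follow polyphosphate levels. Use the panel to check your own strain, and abandon PPK only once all its copies are covered.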